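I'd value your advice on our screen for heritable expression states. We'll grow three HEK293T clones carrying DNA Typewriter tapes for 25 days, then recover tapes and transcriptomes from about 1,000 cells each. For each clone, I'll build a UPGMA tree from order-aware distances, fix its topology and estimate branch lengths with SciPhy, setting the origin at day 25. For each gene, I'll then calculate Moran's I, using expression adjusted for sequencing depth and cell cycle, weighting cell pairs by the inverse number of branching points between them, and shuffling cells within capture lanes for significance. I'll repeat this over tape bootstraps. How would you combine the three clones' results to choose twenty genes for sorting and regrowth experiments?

Your Moran's I weights depend only on the number of branching points between cells, and you fix the topology before running SciPhy. The estimated branch lengths therefore never reach the statistic, and you would get exactly the same genes without them. Dating trees of 1,000 tips could consume considerable computing time, particularly across bootstraps. You could switch to time-based weights, but choosing candidates does not require that, and regrowth will measure persistence directly.

The usual artifacts seem reasonably covered. You adjust for depth and cell cycle, shuffling within lanes protects against capture effects, and tape bootstraps show whether a hit depends on poorly supported branches. Tape saturation could blur late divisions, but should mainly cost sensitivity. Because the trees will differ in shape and resolution, however, raw Moran's I values are not strictly comparable between clones, and ranks are safer.

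The remaining risk is genetic inheritance. HEK293T cells are karyotypically unstable, so a subclonal gain or loss could give strong lineage correlation and also survive sorting and regrowth, looking like a convincing expression state. Requiring recurrence across clones should remove many such hits, though perhaps not those from recurrent chromosome changes.

I would drop SciPhy and work directly from the UPGMA trees. Among genes adequately detected in all three clones, rank each within its clone by median Moran's I across bootstraps. Keep those with positive autocorrelation at a 5% false discovery rate in at least two clones, and order them by mean percentile rank across all three. Before finalizing the list, check whether each gene's chromosomal neighbors shift together in the same clades, and set aside those that do as probable copy-number effects. Then take the top twenty that you can sort on in live cells, accepting a shorter list if fewer qualify.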